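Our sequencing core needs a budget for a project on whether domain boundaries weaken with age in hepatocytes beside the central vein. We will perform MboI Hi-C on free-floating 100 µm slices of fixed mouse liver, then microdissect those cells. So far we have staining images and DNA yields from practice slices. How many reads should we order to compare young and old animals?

Hold the order until you have a pilot library from 8–10 µm sections. MboI digests 100 µm slices poorly, and extra reads cannot replace missing ligation junctions. Thin liver survives processing, including an hour in 1.2% SDS at 65°C, if first fixed in 1% paraformaldehyde for 4 hours at 17°C. Evidence for the exact cutoff is limited, so confirm on a gel that MboI shortens the DNA and ligation restores a high band. Micrococcal nuclease would pass thick slices too. Then sequence the pilot shallowly and budget from its valid-pair and duplicate rates.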